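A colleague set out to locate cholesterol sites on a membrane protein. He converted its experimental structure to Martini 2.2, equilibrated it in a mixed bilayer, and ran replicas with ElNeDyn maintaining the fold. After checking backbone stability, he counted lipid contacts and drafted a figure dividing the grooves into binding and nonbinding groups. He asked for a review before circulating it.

Contact counts like these arise as cholesterol samples a surface formed largely by side chains. The elastic network preserves the backbone beneath that surface, but it allows a large residue to leave the core and settle among the lipids. The counts then describe a remodeled groove. Neither a stable backbone nor matching replicas would reveal this, so the figure is premature.

The main request of this review is a comparison with the atomistic structure. He should select the bulky residues in and next to each groove, including sites occupied in homologs, and map the structure to beads. For each residue, he should plot the distance from its outermost bead to a core backbone bead over several microseconds, marking the reference value.

Wherever a residue moves out and stays exposed, he should sort the frames by orientation. Overall occupancy is p = f·p_native + (1 − f)·p_flipped, with f the share of native frames. If f is small, his figure mostly describes the flipped groove.

Next he must judge whether the movement is real. Consistent inward packing in experimental structures and atomistic runs argues that it is an artifact. Residues that are mobile atomistically, or that never moved, should remain free.

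A rerun is warranted if an artificial flip affects occupancy or leaves too few native frames to judge. He should place a harmonic restraint on that internal distance, centered on the reference, with an initial force constant of RT divided by the atomistic variance. Any tuning should aim only at the correct orientation. The new runs must begin with the residue inward and retain the restraint during both equilibration and production.

The revised figure should show the recovered orientation, occupancies from both setups, and little change at faraway sites. Support for this correction is narrow, so his own comparison must establish whether it matters here.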